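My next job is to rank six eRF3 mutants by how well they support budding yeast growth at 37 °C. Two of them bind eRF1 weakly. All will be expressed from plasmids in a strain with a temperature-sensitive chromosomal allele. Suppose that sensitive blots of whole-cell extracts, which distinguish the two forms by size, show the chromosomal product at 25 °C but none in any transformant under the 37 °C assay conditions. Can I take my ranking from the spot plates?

I first need to know what else is in these cells. In temperature-sensitive yeast, a weak binder can support poorer growth than it does once the resident protein is depleted, though the evidence is thin. The inactivated protein may compete for the partner, or the mutant may itself be heat-sensitive. With proteins that self-assemble, a resident copy can also conceal defects. Labs differ in what they find, so I have to check this particular strain.

The blots already supply that check. They detect the resident eRF3 in cool cells and show that it is gone under my assay conditions. I can therefore treat this host as a null at 37 °C, and building a depletion strain would remove nothing further. A mutant might do better when cooler, but I have only been asked about 37 °C.

I will spot matched dilutions of all six beside wild type and empty vector, rank them directly, and state the temperature with the ranking.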